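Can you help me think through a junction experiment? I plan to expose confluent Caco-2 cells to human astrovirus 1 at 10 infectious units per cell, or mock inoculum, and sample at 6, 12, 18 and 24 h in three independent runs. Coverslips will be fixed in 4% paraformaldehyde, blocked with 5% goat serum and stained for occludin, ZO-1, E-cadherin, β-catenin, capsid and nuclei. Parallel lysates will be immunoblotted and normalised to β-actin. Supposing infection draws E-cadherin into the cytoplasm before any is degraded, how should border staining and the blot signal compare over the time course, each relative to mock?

Let's draw one cell with two pools of E-cadherin, one at the border and one in the cytoplasm. Border staining reports the first, while a whole-cell blot reports their sum. Moving protein inward lowers the first without changing the sum, and only later degradation lowers the blot, assuming synthesis stays similar.

Could our lysis distort that? Junctional E-cadherin is partly tied to the cytoskeleton, so a mild detergent can leave some in the discarded pellet. Internalisation could then look like an increase on the blot. That needs a substantial insoluble pool, and lysing directly in SDS buffer removes the concern. As for β-actin, infection may rearrange filaments, but a denaturing blot counts actin whether polymerised or not, so it should remain a reasonable reference over 24 h.

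We should also check antibody access. Paraformaldehyde alone does not reliably open membranes, so we need the usual permeabilisation, such as 0.1–0.2% Triton X-100, before blocking. Without it, an ectodomain antibody would show border loss but miss the internal pool. ZO-1, β-catenin and intracellular capsid need the same step, so an omission would be obvious and does not undermine the expected comparison.

So we expect border staining to fall below mock first, with more cytoplasmic staining, while the normalised blot stays near 100% of mock. If degradation follows within 24 h, the blot falls later and generally retains a larger fraction of its mock signal than the border does. If it does not, the blot stays flat throughout. At 10 infectious units per cell, uninfected neighbours should not greatly dilute the change, which our capsid stain will confirm. The premise fixes the order but not the hour of onset, and a lag shorter than our six-hour spacing could make both declines appear together.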